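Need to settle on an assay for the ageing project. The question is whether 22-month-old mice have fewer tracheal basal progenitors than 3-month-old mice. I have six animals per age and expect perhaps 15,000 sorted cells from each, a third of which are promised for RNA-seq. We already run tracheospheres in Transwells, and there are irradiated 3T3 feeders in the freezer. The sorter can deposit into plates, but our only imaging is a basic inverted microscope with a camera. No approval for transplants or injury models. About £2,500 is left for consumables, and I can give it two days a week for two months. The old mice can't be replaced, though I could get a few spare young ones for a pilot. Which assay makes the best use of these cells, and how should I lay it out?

Use tracheospheres, backed by replating onto your feeders and a count of total basal cells per trachea. Old progenitors might make clones too small to see, mimicking depletion even with blind counting. Old mice could also have fewer basal cells that each perform normally.

1. Pilot on two or three young mice in the first three weeks, testing 250, 500 and 1,000 cells per insert for 30 to 80 separate spheres. Check that single-cell culture and replating work for trachea, and reserve one Matrigel lot.
2. Process two old and two young mice on each of three days, alternating the order. Dissect between identical landmarks and record total basal yield, using counting beads.
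3. Sort the RNA-seq third straight into lysis buffer. Per mouse, seed four inserts in 50% Matrigel and one 96-well plate of single cells, with 10 µM Y-27632 initially. This should fit your budget.
4. Photograph inserts on days 7 and 14, counting blind above a fixed cutoff, such as 50 µm.
5. On day 7, score the plates, then dissociate wells separately onto feeders, including empty-looking ones. Count colonies a week later. If time is short, randomly sample visible and empty-looking wells, weighting each group's positive rate by its share of the plate.
6. Compare sphere formation, colony-yielding frequency and progenitors per trachea, reporting colonies per clone separately. Your n is six per group, so subtle differences may escape detection.

Fix a matching tracheal ring from each mouse before digestion for KRT5 or p63 staining, since poorer recovery from old tissue could mimic depletion.

Limiting dilution of fresh cells on the feeders, scoring small colonies too, is the better choice if the pilot fails or you can't cover weekend feeds.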